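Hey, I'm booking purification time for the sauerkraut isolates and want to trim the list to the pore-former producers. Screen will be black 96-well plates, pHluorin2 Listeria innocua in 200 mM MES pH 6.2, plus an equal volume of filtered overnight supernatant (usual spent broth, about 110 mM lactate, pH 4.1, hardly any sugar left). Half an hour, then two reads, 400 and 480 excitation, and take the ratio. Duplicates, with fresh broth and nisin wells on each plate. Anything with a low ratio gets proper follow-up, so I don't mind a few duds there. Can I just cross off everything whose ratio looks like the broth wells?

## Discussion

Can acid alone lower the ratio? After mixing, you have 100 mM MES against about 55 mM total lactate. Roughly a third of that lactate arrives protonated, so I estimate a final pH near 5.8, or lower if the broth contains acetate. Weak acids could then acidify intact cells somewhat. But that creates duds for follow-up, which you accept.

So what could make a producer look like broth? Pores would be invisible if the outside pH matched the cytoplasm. The outside is acidic enough to avoid that. But pores would also be invisible if the reporter itself stopped working. Could spent broth do that? The pH estimate can't tell me. It took an experiment to find that supernatant like yours, near pH 4 with about 100 mM lactate, can dim pHluorin2 and erase both excitation peaks, even mixed equally with 200 mM MES. The ratio then says nothing about membranes, and a producer can look like broth.

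How firm is that? The evidence is thin. Neutralizing can restore the peaks and uncover hidden damage, but how often the collapse occurs is unknown. Lactic acid building up inside the cells is only a guess at the cause. Still, your conditions match, and a missed producer is the error you care about.

Could you spot it with two reads? Not reliably, because you need a point between the peaks. With a working reporter, even in leaky cells, the signal at 440 nm excitation falls below the average of those at 400 and 480.

So don't cross anything off on the current plan. Adjust the supernatants to pH 6.2 with NaOH and add the 440 read. Retest wells with no dip, and drop only isolates that show both the dip and a ratio like broth.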